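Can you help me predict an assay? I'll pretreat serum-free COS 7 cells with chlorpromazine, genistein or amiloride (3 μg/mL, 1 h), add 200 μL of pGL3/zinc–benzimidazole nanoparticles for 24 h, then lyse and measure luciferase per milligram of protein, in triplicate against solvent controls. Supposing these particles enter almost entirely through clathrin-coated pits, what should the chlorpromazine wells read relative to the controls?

I first want to know what separates the chlorpromazine wells from the solvent controls apart from clathrin activity. Chlorpromazine disrupts coated-pit assembly, but it is also a membrane-active drug, and sick cells make less luciferase. Could toxicity pass for blocked uptake?

The dose of 3 μg/mL is about 8–9 μM, below the roughly 15–30 μM commonly used to inhibit endocytosis, and marked toxicity becomes more likely at those higher concentrations. Serum-free medium leaves more drug unbound, so some stress over 24 hours is plausible. Dividing by protein largely cancels cell loss, although it would not cancel reduced expression in the survivors. To mimic a substantial block, the drug would have to roughly halve expression per unit of protein. At this dose I would expect a smaller contribution, acting in the same direction as the uptake effect. Similar protein yields and normal morphology would be reassuring.

I also ask whether the inhibition lasts, since it is reversible. As described, the particles are added without a wash, so the drug remains, somewhat diluted by the 200 μL. That dilution and the modest dose favour a partial block. If the drug were washed out, uptake could recover during the 24 hours and erase much of the difference, so I would keep it at 3 μg/mL during particle exposure.

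If entry is almost entirely through coated pits, I expect the chlorpromazine wells to read clearly below the solvent controls in luciferase per milligram of protein. My rough estimate is around half the control value, with considerable uncertainty in the size, and well above background. Genistein and amiloride should stay near control levels, although at only about 11–13 μM they are too dilute for that alone to exclude the other entry routes.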